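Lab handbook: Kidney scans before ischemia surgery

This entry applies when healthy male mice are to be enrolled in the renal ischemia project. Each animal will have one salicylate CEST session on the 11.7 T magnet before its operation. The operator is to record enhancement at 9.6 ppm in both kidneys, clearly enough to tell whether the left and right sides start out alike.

1. Prepare 300 mM aspirin DL-lysine. Sodium salicylate seems more direct, since aspirin only signals after conversion, but it gives about one third as much contrast in these kidneys.
2. Collect baseline images for subtraction, then inject 100 µL intravenously, the dose at which this advantage holds.
3. Watch for toxicity, because roughly 240 mg/kg of aspirin has not been shown to be well tolerated.
4. Scan at ±9.6 ppm (6 µT, 3 seconds) for about 70 minutes. Conversion does not postpone the peak, so compare the sides at 30–40 minutes.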